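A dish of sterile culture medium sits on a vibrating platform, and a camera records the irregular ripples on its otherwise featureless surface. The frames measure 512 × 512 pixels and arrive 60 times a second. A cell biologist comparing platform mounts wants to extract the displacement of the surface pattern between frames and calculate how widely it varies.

Model successive frames as J(x + u) = I(x) + e(x), where u is displacement and e is the change in ripple shape. Kanade-Lucas-Tomasi tracking seeks the shift d minimizing

E(d) = Σ [J(x + d) − I(x)]²,

summed over a window. At the true shift, E = Σe², which exceeds zero. A similar ripple at offset L may therefore fit better. If such errors occur with small probability p in random directions, they add roughly p|L|² to the total displacement variance. Rare, long jumps can thus matter greatly.

To reduce p, enlarge the window, since many ripples are unlikely to match wrongly together. Shrinking it for locality does the opposite. To limit L, remove the coarse pyramid levels that extend the search. Finally, deformation makes even correct tracks retrace imperfectly, so a 0.25-pixel forward-backward limit can reject most of them.

In practice, use a 129 × 129 window, one level and an 8-pixel limit, accepting coarser spatial detail. These values are informal choices that the argument does not fix, so inspect overlaid tracks for jumps.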